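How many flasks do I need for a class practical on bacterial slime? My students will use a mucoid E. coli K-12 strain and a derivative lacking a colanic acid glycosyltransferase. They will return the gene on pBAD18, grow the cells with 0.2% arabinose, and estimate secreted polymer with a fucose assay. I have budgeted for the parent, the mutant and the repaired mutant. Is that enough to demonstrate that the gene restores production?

Run a larger pilot first, because those three flasks could make the correct gene look useless. Uninduced pBAD18 can leak enough transferase to restore slime, and full induction can push production back down to the mutant's level.

Put both the empty vector and the construct into each strain. Grow all four without arabinose, then subculture into glucose-free medium with either no arabinose or 0.2%, adding intermediate doses if you can. Glucose would suppress the leak. Monitor growth, sample at equivalent phases, and divide the fucose reading by cell density.

Look at the uninduced repaired mutant first. If it reliably approaches the empty-vector parent, you have your demonstration. Next, inspect the induced parent carrying the gene. Less slime or slower growth than its empty-vector partner shows that overexpression is harmful, making failed rescue at that dose meaningless.

Give the class the lowest dose that restores production with normal growth, even if that is zero. Evidence for suppression is thin, and your pilot may show that this particular enzyme needs induction.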